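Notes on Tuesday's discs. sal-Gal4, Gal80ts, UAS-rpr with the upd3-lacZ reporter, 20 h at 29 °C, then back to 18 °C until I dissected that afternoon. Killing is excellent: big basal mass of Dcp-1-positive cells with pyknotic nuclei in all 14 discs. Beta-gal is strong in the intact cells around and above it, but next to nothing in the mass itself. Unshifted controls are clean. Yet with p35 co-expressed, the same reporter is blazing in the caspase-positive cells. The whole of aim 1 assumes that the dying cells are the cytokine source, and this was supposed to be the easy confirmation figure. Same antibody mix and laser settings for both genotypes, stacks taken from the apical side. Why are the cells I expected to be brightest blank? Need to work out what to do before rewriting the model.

My best bet is that the 20 h pulse was too long. Reaper kills within hours, and caspases probably shut down expression, so the basal mass is mostly old corpses that lost their beta-gal or never made much. With p35, the cells persist and accumulate reporter. But undead cells also signal abnormally, so the real alternative is that survivors make most of the upd3. Poor penetration or signal loss at depth is unlikely, since Dcp-1 is bright in the same mass.

Next steps:

- I'll try 6 h at 29 °C, then 6 h at 18 °C, accepting less killing. Reporters can lag caspases by hours, so fixing immediately could also give blank cells. The window for rpr and upd3-lacZ is uncertain, so I'll also sample 0, 12 and 24 h of recovery, about ten discs each.
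- Alongside beta-gal, I'll combine upd3 HCR with Dcp-1, including unshifted, shifted no-rpr and p35 controls. Transcript in early Dcp-1-positive cells with intact nuclei would support the model. Signal only in neighbours throughout would argue against it.
- I'll add UAS-nuclear GFP, because the bright intact cells could be sal cells that survived or have yet to die. Meanwhile, I can check the existing stacks for weak Dcp-1 in them.
- To test which source matters, I'll drive upd3 RNAi alongside rpr and read STAT92E-GFP outside the domain, with a control RNAi to check for equal killing. A drop would implicate sal cells, though that includes any survivors.

Aim 1 stays until the time course is in. If only neighbours have transcript, I'll reframe it around survivors as the source, though those inside the sal domain could be responding to their own Reaper rather than to dying cells.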